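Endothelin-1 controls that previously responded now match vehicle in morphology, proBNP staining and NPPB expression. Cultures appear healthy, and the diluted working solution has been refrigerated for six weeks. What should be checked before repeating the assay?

Check the endothelin-1 first. Six weeks in the fridge is too long for a dilute peptide, which sticks to plastic and can oxidize or degrade. Losing all three readouts in healthy cultures fits an inactive stimulus.

Use an untouched frozen aliquot or a new vial, and recheck the dilution calculation. Reconstitute according to the datasheet, freeze concentrated single-use aliquots in low-binding tubes at −80 °C, and dilute on the day with 0.1% BSA as carrier.

Before the full assay, run a small plate comparing vehicle, the old solution at your usual dose, and fresh peptide at 1, 10 and 100 nM. Read NPPB at your usual time point. If only the fresh peptide works, discard the old solution and carry on.

Meanwhile, compare raw vehicle values with those from successful runs. If the cells are already large and NPPB is high, a raised baseline may be masking the response. Look for changes in serum, medium or plating density, and allow 24 to 48 hours in serum-free medium before dosing.

If the baseline is normal and fresh peptide also fails, check whether the cell batch or age at treatment has changed, and test a batch that responded before. Any compounds scored as negative on the failed plates will need retesting.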